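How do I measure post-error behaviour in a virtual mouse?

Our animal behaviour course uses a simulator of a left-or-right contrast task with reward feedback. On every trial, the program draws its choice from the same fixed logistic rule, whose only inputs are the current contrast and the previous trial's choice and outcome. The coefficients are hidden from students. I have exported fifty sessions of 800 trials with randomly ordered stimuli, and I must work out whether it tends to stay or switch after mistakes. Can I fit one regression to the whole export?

Yes, use all the trials in one fit.

With a living mouse, the concern would be episodes in which it ignores the screen and keeps picking one side. These contribute many errors and can make an animal that switches when engaged appear to repeat. You would then separate engaged from disengaged trials with a latent-state model before interpreting the weights.

Your program, however, uses the same rule on every trial. It has no disengaged state to enter, so there is nothing to separate, and an ordinary logistic regression matches the process that generated your data.

1. Code rightward choices as +1 and leftward choices as −1. Give contrast a sign in the same way.

2. Create two predictors. Set win to the previous choice if it was rewarded and to zero otherwise. Set err to the previous choice if it was wrong and to zero otherwise. Drop each session's first trial, so that history never crosses a session boundary.

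3. Fit logit P(right) = bias + s·contrast + a·win + b·err. One intercept is enough because the rule never changes, and one lag is enough because the program looks no further back.

4. Read off b. A negative value means that a mistake pushes the next choice to the opposite side, while a positive value means that it favours the same side. The coefficient a describes the corresponding effect of a rewarded choice.

5. Plot observed and predicted choice proportions at each contrast. If they disagree systematically, the program may transform contrast, so give each level its own term and refit.

6. Report b with its 95% confidence interval and the number of errors, which largely determines its precision. If the interval includes zero, say that the direction is unresolved, or export more sessions.

Leave any long runs of identical choices in the data. Here they are legitimate products of the rule, and deleting them would bias your answer towards switching.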